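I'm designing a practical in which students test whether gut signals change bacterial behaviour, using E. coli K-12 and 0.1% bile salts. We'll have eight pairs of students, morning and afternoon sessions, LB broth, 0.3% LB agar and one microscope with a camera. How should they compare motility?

Best answer: Ask whether your stimulus could change the test as well as its subject, because the result will blend both effects. Cell biologists meet this with MG132, which should raise an introduced protein by blocking its destruction. Prolonged high doses can lower it instead, because its messenger RNA drops, and nobody knows why.

Their band depends on RNA supply, and your halo depends on gel strength. Even 0.1% bile salts can soften 0.3% agar, probably letting cells spread farther, which students would mistake for livelier bacteria.

Supply mid-log cultures grown with and without bile. Have students wash them gently, stab bile-free plates immediately, and measure early. Explain that matching halos could mean that the response wore off. Then let each pair film unwashed cells in both broths and compare speeds.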